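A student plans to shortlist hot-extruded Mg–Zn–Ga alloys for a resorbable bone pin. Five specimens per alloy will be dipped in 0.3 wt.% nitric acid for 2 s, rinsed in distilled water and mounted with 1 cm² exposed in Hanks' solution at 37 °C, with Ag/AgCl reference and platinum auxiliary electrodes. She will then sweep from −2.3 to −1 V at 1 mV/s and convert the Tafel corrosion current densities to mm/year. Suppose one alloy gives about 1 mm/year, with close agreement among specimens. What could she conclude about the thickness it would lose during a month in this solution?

The arithmetic turns 1 mm/year into about 80 µm per month, but I need to consider what the instrument senses. It records net current during a 22-minute sweep, on metal just stripped by acid and then driven to evolve hydrogen for roughly 13 minutes before reaching its corrosion potential. That is a young, disturbed surface.

Over days in Hanks' solution, magnesium raises the local pH and accumulates hydroxide and calcium phosphate deposits, which usually slow attack. For the extrapolation to hold, this layer would have to make little difference, whereas a severalfold slowdown is plausible. An alloy that later protects itself and one that never does could give the same sweep, and close agreement among specimens would not distinguish them.

Errors can also run the other way. Magnesium evolves hydrogen even under anodic polarisation, so some dissolution never appears as external current, and Tafel fits can understate metal loss. Pitting around second-phase particles may also develop later and penetrate far beyond the average depth. I cannot assume that these errors cancel.

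She can conclude that the alloy has a reproducible initial electrochemical rate under this protocol, but not that it will lose 80 µm in a month. My best guess is a smaller average loss, possibly severalfold smaller, although the amount and even the alloy ranking require testing. She should immerse specimens for a month at 37 °C with ample solution and controlled pH, track hydrogen evolution, weigh them after removing corrosion products, and section them for pit depth.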